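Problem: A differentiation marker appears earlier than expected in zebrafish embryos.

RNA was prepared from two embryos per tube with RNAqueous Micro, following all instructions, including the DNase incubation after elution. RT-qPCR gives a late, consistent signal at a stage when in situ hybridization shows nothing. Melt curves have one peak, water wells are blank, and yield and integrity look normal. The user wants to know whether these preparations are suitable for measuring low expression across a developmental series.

Likely cause: Genomic DNA may have survived the kit's DNase. It can give the same product and melt peak as cDNA, and water wells cannot reveal it. Simply repeating the digest is no guarantee, because some DNA can persist through that too.

Diagnosis: Put 2 ng of each RNA into qPCR without reverse transcribing it. Assay a multicopy repeat and an ordinary reference gene, making sure the gene primers amplify genomic DNA, and include no-template controls. Do not omit the repeat, as its abundance exposes contamination too slight for the gene assay.

Remedy:

1. Switch new preparations to RNeasy Plus Micro. For a couple of embryos, its gDNA Eliminator column ordinarily leaves only traces, with similar yield and integrity scores.

2. If the series includes sorted cells, collect them into lysis buffer, up to a count equal to buffer volume divided by measured volume per cell. Increase the buffer for more cells.

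3. Validate at your actual input with about five extractions that include DNA removal and five that omit it. Divide each eluate and treat one half with a heat-labile, double-strand-specific DNase, such as Heat&Run.

4. Run both diagnostic assays on every half. Comparing within an assay, take 2^(Cq untreated − Cq treated) as the approximate fraction of DNA left.

5. When the repeat alone amplifies weakly, extra digestion is optional. When the gene amplifies as well, digest and retest. If you keep RNAqueous, schedule this digest routinely and still verify it.

6. Confirm yield and an integrity score of 8 or more by high-sensitivity capillary electrophoresis. To assess mRNA itself, measure both ends of a transcript in oligo-dT-primed cDNA. The 5′ Cq should trail the 3′ Cq by about one cycle at most, though assays vary. Then remeasure the marker.

Limits: The kit recommendation has a small evidence base and does not mean columns always beat enzymes. More material may saturate the column, so revalidate when the amount or tissue changes.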